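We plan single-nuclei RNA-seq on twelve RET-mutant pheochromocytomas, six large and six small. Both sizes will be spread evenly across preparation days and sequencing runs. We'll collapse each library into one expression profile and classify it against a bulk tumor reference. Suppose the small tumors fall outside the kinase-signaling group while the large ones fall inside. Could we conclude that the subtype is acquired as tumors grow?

Most people would first suspect a batch effect, but your balanced processing keeps batch from tracking size. I would look instead at collapsing a whole library, which averages over whatever mixture the preparation happens to deliver. Such an average can move when the proportions change, although no ingredient has changed its character.

Your small tumors might yield more cortical or stromal nuclei, probably in shares unlike those cells' contributions to bulk RNA. That could draw them toward reference samples containing similar normal tissue, and you would describe a progression that the tumor cells never underwent.

So that result alone wouldn't support the claim. Although the reference is whole tissue, make your main call from neoplastic nuclei alone. Select them using chromaffin markers together with inferred copy-number changes, leave out cortical, stromal, immune and sustentacular nuclei, and sum raw counts per tumor. Classify the complete library alongside, and plot neoplastic fraction against size. Labs differ on whether this restriction helps, so test both versions against bulk RNA from several of the same tumors. If the small tumors return to the kinase group once normal nuclei are removed, favor that assignment.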